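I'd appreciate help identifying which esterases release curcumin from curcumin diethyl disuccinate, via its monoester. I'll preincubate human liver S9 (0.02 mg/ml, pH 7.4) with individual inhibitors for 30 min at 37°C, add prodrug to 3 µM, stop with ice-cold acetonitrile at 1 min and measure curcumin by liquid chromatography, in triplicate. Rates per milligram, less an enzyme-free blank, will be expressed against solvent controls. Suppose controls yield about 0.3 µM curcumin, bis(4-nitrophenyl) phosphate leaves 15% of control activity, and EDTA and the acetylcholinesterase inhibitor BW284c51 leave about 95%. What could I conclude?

Your controls convert about 10% of the prodrug to curcumin, an average of roughly 15 nmol/min/mg. Bis(4-nitrophenyl) phosphate, a carboxylesterase inhibitor, removes most of that production, whereas the other two inhibitors barely affect it.

Could a single time point mislead you, given that curcumin forms through a monoester? Some parent will have been consumed beyond that 10%, but depletion slows the controls most and so tends to understate inhibition. A lag works the other way, because slowing both steps compounds the loss of product. In a rough model with two equal first-order steps, 15% of control curcumin would correspond to about a third of the activity remaining at each step. That is still strong inhibition. With the reaction so far from completion, a large effect of EDTA or BW284c51 on curcumin release would not be hidden by a plateau either. Curvature could therefore shift the exact percentages, but it would not change which enzyme class they point to.

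You could conclude that curcumin release in human liver S9 is mainly carboxylesterase-mediated, with little contribution from acetylcholinesterase or EDTA-sensitive esterases such as the paraoxonases. Report it as an 85% reduction in curcumin formed at one minute, and make the assignment to the carboxylesterase family, since this inhibitor blocks both CES1 and CES2.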